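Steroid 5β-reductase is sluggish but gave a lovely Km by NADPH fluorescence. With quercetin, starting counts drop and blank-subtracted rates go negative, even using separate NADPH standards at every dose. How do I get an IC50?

Switch to a stopped assay that measures the steroid product. Quercetin absorbs your excitation light, which explains the lower starting counts. Your standards correct for that, but not for drift from quercetin oxidation or nonenzymatic NADPH loss. With such a slow enzyme, small differences in that drift can exceed the real rate.

I'd use LC-MS with an internal standard, or radiolabelled substrate with TLC. Keep your buffer, use steroid near Km with saturating NADPH, and choose a time giving 10–15% conversion in the linear range. Avoid raising the steroid for more signal, since this enzyme can show substrate inhibition. Run eight to ten threefold dilutions from 100 µM quercetin with matched DMSO, plus no-enzyme controls. Extract with ethyl acetate and fit product formed, relative to vehicle, against log concentration.

Make the quercetin fresh, protect it from light, keep the pH at or below 7, and check the top doses for precipitate. For LC-MS, spike product into a top-dose blank to check for ion suppression. Repeat the curve with 0.01% detergent, since a large loss of potency suggests aggregation.

If you only have HPLC-UV, follow substrate loss near 240 nm, because the product loses that absorbance. You'll need about 20–30% conversion and good separation from quercetin, so report the result as an approximate IC50, along with the substrate concentration.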